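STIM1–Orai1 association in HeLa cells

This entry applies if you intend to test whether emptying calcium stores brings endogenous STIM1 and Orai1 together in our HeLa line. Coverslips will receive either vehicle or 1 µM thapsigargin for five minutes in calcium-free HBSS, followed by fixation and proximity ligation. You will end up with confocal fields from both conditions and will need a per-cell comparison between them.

The assay deposits a fluorescent DNA product where probes on the two proteins are near each other, and products too close to resolve appear as one object. After store depletion, STIM1–Orai1 spots in cultured cells can grow while their number shows no detectable change, so counting alone can miss the response. Support for a flat count is limited, and counts can also increase about threefold. Labs differ for reasons nobody has established, so check how our line behaves.

1. Start with a pilot of resting, stimulated and single-antibody coverslips, handled together, ideally in three independent experiments. Your choice of readout depends on this above all.
2. Try mouse anti-Orai1 at 1:500 and rabbit anti-STIM1 at 1:1000, then adjust, because antibodies vary.
3. Hold amplification time constant and take unsaturated images with a 60× oil objective, so that sizes and brightness are comparable.
4. Run Fiji particle analysis with one threshold per experiment. Omit watershed and strict size or shape filters, which might fragment or remove enlarged spots. These are starting settings that have not been validated.
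5. Collect count, area and intensity per cell, since any of them might carry the response. Compute mean spot area as total spot area divided by spot number. It is a relative proximity index and does not give the number of complexes.
6. Shift the threshold modestly in each direction, because a sound conclusion should withstand that.
7. Measure calcium entry in parallel where possible, as independent evidence of activation. If no image measure responds, inspect the thapsigargin treatment, antibodies and saturation before accepting that association is unchanged.
8. Settle the primary readout before the main experiment, so that its outcome cannot influence you. Take whichever measure most reproducibly separates resting from stimulated cells, pick one if they tie, and report all three.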